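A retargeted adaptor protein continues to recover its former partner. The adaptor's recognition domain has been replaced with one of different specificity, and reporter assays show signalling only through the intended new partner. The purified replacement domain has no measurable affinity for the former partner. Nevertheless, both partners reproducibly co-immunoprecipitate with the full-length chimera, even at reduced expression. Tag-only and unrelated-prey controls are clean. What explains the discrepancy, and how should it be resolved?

Most likely, the former partner associates through something other than the recognition domain. Co-IP reports membership of a complex, so it can be positive without direct binding or signalling. Your controls make simple stickiness and overexpression unlikely, leaving three main explanations.

- The chimera may be bridged to the former partner. Many adaptors oligomerise, so endogenous adaptor carrying its normal partner is my first suspect if your cells express it. Repeat in knockout or depleted cells, or disrupt the oligomerisation surface. The new partner or a shared scaffold could also provide the bridge.
- The retained portion may contain a second binding site that holds the partner without supporting signalling. Map it with truncations, then make point mutations that spare signalling through the new partner.
- The complex may form after lysis. Express chimera and former partner separately and mix the lysates. Similar recovery shows that it can assemble in the tube, so check it in live cells by NanoBRET or split luciferase.

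Start with one co-IP comparing the parental adaptor, the chimera, the adaptor without any recognition domain and the replacement domain alone. Test both partners at matched expression and include the mixed lysate sample. Probe the eluates for endogenous adaptor too, ideally with an antibody against the original recognition domain, which the chimera lacks.

If the deletion still recovers the former partner, the retained portion is responsible. Loss of recovery after removing endogenous adaptor then identifies the bridge, whereas binding between purified proteins establishes a direct site. If only the full-length proteins recover it, consider a composite surface or weak binding strengthened by oligomerisation, and measure affinity with the full-length chimera.

Finally, check whether the association matters by stimulating the former pathway in cells with native adaptor while titrating in the chimera. Reduced signalling suggests sequestration and justifies removing the contact. If it is unaffected at working levels, keep the design and describe it as having switched signalling specificity with residual association.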